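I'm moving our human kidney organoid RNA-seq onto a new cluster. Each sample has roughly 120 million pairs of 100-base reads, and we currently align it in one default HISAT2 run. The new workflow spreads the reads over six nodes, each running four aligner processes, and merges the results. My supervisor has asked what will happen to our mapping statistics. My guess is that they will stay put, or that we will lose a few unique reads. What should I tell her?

Tell her to expect unique reads to go up, by something near 2%, and secondary alignments to drop by about a tenth. Alignment rate should gain less than 0.1 percentage point.

Your layout creates 24 independent aligners, each discovering splice sites for itself. Discovered junctions seem to create competing placements more often than they resolve them. With fewer junctions available, an aligner misses some competitors and calls the read unique, so the gain is no sign of greater accuracy.

I would run one multithreaded process per node and keep that arrangement for all samples. Going from 24 processes to six will shrink the shifts, but probably by less than half.

Those estimates have little data behind them, so take one typical sample and run it with 1, 6 and 24 processes. Work out 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments. Join unique reads on name and mate to see how many moved, and check mismatch rates. Look into any shift that goes the other way or is far bigger.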